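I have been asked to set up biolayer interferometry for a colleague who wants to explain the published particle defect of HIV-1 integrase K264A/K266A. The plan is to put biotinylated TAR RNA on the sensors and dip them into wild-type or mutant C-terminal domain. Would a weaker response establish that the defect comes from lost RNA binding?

A TAR sensor will show me only one loss. In the isolated domain, this mutant loses INI1 about as badly. My own hunch is that INI1's acidic residues imitate RNA phosphates. LEDGF would give false comfort, since W235E keeps it while losing INI1.

So I need triplicate INI1 pull-downs below saturation, with equal full-length mutant, wild type, W235F as a binder and W235E as a nonbinder. If both interactions drop, I will tell my colleague to credit the region and hold the RNA claim until there is independent support.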